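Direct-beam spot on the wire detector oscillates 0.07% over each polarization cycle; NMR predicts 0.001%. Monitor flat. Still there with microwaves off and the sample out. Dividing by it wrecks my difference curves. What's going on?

It's instrumental, since it survives without the sample. Most likely, the detector's pixel response is oscillating in step with the framing, probably through the readout. Even illumination largely averages this out because the phase shifts between rows, but a spot covers too few pixels. The monitor wouldn't see it.

Stop dividing by the spot. Normalize to the monitor and use the cycle-averaged transmission, adding the predicted 0.001% modulation by calculation if it matters. Dividing imprints a false 0.07% of the whole scattering curve on your differences.

To check, map the phase pixel by pixel in the spot or with a strong incoherent scatterer. Regular steps between rows implicate the detector. Opposite lobes that cancel in a wider integration box suggest spot movement instead. Otherwise, look for pickup on the high voltage or threshold by keeping the trigger running and disabling the NMR, field supplies and any flipper in turn. Isolate the culprit's cables and power, or discard the bins around switching. Try tenfold attenuation too, since a smaller fractional oscillation implicates local overload, though you'll need longer to measure it.

The spot's modulation can also spread along the wires into low Q, where it survives subtracting the cycle mean. Minimize leakage past the beamstop and run matched solvent with identical microwave cycle, trigger, frames, geometry and beamstop, and comparable statistics. Unless its modulation is negligible, remove each run's cycle mean and subtract blank from sample at each Q, on a common scale.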